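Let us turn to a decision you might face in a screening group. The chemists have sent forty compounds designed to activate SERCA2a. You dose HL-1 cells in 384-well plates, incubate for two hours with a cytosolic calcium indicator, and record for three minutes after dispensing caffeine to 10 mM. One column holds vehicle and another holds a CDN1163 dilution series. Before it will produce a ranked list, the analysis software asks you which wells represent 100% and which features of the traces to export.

Choose vehicle as 100%, and export both amplitude and half-decay for every well. Amplitude, ΔF, is peak minus baseline, so your score is 100 × ΔF / the plate's mean vehicle ΔF. Half-decay runs from the peak to baseline + ΔF/2, and becomes a lower bound if the recording finishes first.

Why pass over the positive control? CDN1163 does raise the peak, which tells you that the plate works. However, it also slows decay dose-dependently, potentially more than tenfold, whereas cleaner activators keep half-decay at a few seconds. During caffeine exposure, clearance depends chiefly on Na⁺/Ca²⁺ exchange, so this suggests a second action. That action may add to the peak, giving you a yardstick that undervalues good compounds. The evidence is limited and the mechanism unconfirmed, so inspect your own dilution series.

Next, plot both exports against dose. Flag anything beyond twice the vehicle half-decay, an unvalidated limit to adapt to your noise. Rank on unflagged doses by maximal amplitude, adding EC₅₀ when a plateau exists, and confirm the winners with an ATPase assay on cardiac microsomes.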